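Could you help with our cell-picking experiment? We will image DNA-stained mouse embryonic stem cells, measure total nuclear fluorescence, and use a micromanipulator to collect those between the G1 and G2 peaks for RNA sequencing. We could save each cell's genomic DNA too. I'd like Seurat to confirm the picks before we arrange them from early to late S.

Confirm the picks by DNA. When verified S-phase CBMS1 mouse stem cells are scored alone, Seurat calls most G1, and its rare S and G2/M calls correspond to early and late S. Your picking platform may differ, so check a pilot for frequent G1 labels at mid-S fluorescence. If they appear, first try assigning phase from measured DNA content.

Do save the genomic DNA. A workable route to ordering is to sequence it and find genes whose expression tracks each cell's replicated fraction. Reject no pick on its label alone.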